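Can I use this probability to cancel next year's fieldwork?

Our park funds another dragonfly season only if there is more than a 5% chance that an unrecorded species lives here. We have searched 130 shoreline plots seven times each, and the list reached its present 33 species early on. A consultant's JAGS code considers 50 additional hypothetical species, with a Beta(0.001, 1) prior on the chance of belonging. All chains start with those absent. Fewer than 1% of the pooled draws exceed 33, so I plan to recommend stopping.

That percentage depends on how well the inclusion indicators mix, and in this augmented occupancy model they mix worst when an inventory is almost complete. Richness R-hat can exceed 1.5 or become infinite, while identical starts can disguise sticking as certainty.

Refit with none, some and all of the extras initially included. Check the hyperparameters separately, view each richness trace, and calculate the fraction above 33 per chain. If chains rarely move or straddle 5%, report that the threshold is unresolved, since extra iterations may not settle it. Argue for stopping from your long-flat species list instead.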